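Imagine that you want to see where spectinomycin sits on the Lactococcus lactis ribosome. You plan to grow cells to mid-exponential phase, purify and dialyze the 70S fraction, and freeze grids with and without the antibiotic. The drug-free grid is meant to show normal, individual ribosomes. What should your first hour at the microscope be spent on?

Screen the drug-free sample for 100S dimers. This species carries long-form hibernation promoting factor, and in one strain at least, just such a preparation shows them in abundance. Skip the check, and you might blame the drug for pairing. Count a few hundred uncrowded ribosomes, scoring only pairs joined through their 30S subunits, and confirm the contact in 2D averages. If dimers are uncommon, report them and carry on. If they are common, save that fraction for dimer work and change your ribosome source, first trying a strain without the factor.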